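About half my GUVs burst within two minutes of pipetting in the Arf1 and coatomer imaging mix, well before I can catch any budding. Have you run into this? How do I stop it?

This is a common problem, and osmotic mismatch is my first suspect, especially from glycerol in the coatomer stock. Check these in order:

1. Measure the complete mix's osmolality and match it to the GUV interior within about 5%. Remove glycerol with a spin desalting column just before use.
2. If vesicles flatten into patches, magnesium is probably promoting rupture on the glass. Block with 1 mg/mL beta-casein for 20 minutes, or use PEGylated coverslips.
3. If bursting clusters where you pipette, load the mix first and add GUVs slowly with a cut tip.

To narrow it down, add a mock mix containing the storage buffers but no protein. If those GUVs survive, try fourfold less Arf1 and check your preps for detergent. Once they're stable, make the outside about 10% hyperosmotic, since slack membranes bud more readily.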